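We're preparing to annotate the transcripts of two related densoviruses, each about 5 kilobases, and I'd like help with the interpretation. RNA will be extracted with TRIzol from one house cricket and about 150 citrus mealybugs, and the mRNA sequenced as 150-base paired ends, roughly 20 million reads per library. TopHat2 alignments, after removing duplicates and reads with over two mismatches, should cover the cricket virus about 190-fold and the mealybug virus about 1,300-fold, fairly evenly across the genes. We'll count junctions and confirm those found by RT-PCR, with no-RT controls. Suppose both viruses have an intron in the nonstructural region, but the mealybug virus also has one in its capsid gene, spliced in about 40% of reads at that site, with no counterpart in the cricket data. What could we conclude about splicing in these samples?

I'll follow a spliced capsid transcript from insect to count. TRIzol recovers it alongside the unspliced form, possibly with some viral DNA. That DNA would add unspliced reads and lower the apparent fraction. A deleted genome could mimic an intron, but mRNA selection removes most DNA, and an RT-dependent product with proper splice boundaries would make that explanation unlikely.

Next come sequencing and alignment, where I wonder whether the sevenfold depth difference could hide a cricket junction. At 190-fold coverage, 40% splicing would give roughly 75 junction reads, or somewhat fewer once short overhangs are lost. Even 5% would give around ten. Depth matters for events near 1% or below, but coverage is even and this one is far too abundant to miss. Detecting the cricket virus's nonstructural intron also shows that spliced RNA survives that library's processing.

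Finally, duplicate removal could trim the commoner form more heavily, especially in the deeper library. Paired ends provide many distinct fragment coordinates, though, so I'd expect a modest shift in the percentage at most.

With RT-PCR confirmation, I'd conclude that both viruses splice their nonstructural transcripts, and that the mealybug virus also splices a capsid intron in about 40% of reads at that site, with no comparably used counterpart in the cricket sample. That is a real difference between these samples, which depth does not explain. I'd annotate the intron, noting that 40% is a pooled figure and that one cricket cannot exclude very rare or stage-specific splicing.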